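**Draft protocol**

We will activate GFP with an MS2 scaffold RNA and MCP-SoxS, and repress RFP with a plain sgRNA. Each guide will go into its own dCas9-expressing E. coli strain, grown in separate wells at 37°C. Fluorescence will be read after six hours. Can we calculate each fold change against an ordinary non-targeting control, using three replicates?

**Comments**

Two guide types needing one protein suggests rivalry, which would understate the loser's effect. Similarly, a second drug can slow another's export through the transporter OCT1, possibly by occupying its inner site.

Within one cell, plain sgRNA can suppress activation, probably by taking dCas9. Both guides then need the MS2 scaffold, which still represses downstream of promoters. Evidence across labs is mixed, so check that if you ever combine them. Here they never share a cell, so neither can deprive the other, and your analysis stands.

1. Grow three colonies per strain and per non-targeting control.
2. Subtract blanks and divide fluorescence by optical density.
3. Report each fold change against its own control.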